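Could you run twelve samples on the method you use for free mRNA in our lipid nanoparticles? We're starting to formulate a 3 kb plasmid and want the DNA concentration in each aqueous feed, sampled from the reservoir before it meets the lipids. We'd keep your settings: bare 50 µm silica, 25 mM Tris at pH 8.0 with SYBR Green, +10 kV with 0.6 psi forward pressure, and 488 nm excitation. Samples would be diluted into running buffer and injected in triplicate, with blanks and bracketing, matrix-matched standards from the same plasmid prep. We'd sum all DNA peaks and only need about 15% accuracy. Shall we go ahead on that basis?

Sampling from the reservoir means that the plasmid has never met lipid, so there is no encapsulated fraction hidden from the dye and no particle peak to resolve. The method only has to carry dissolved DNA past the detector and give an area that tracks concentration.

An apparently sensible concentration could still be wrong if samples and standards fluoresced differently per unit mass. SYBR Green responds differently to RNA and DNA, and its binding can vary among supercoiled, nicked and linear forms. Here the standards come from the same plasmid prep, so they should share the samples' composition, and the feed has not yet undergone mixing that might alter it. Summing all DNA peaks makes their resolution unimportant. Feed salts or acidity could change injection and staining, but dilution into running buffer reduces those effects and matrix matching reproduces what remains. Blanks would reveal background or carryover from earlier runs.

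A low or absent signal could arise without any shortage of DNA if the plasmid never reached the window. DNA migrates toward the positive inlet, but bare silica at pH 8.0 normally produces a stronger electroosmotic flow toward the outlet, and the forward pressure adds to it. Without a sieving matrix, nucleic acid mobility depends little on length at this size, so a plasmid should travel broadly as the mRNA does. The negatively charged wall also discourages adsorption. Any unexpected failure of transport or staining would affect the standards too, and so could not pass for an empty feed.

Finally, a stronger response from double-stranded DNA could saturate the detector or deplete the dye, but the bracketing standards would show that curvature within the run itself. Triplicate injections expose injection scatter, and an accuracy of about 15% is a reasonable demand for a matched calibration of this kind. A separate pilot would merely repeat what those standards already establish.

Yes, the twelve samples can go ahead on the existing settings, with the dilution, calibration and peak summing exactly as proposed.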